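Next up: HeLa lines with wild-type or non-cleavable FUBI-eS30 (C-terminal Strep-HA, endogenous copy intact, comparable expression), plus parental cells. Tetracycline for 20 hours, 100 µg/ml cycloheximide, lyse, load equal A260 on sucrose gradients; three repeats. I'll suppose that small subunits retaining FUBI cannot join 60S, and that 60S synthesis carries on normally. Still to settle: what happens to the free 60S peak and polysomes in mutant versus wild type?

The mutant should show a larger free 60S peak and fewer polysomes than the wild-type line, which should resemble the parental cells.

Small subunits that incorporate uncleaved FUBI-eS30 cannot join 60S, so part of the new 40S output is unusable. Large subunits continue to be made and accumulate without partners. With fewer working small subunits, fewer ribosomes load onto each mRNA, and the polysome signal falls. Cycloheximide preserves that distribution during lysis, and equal A260 loading shows it as a shift in the share of material from polysomes towards free 60S.

The change should be partial. The endogenous copy still supplies normal eS30, and many ribosomes made before induction will remain after 20 hours, which is roughly one HeLa doubling.

Could the Strep-HA tag or the extra copy disturb 40S production by itself? Both induced lines carry the same tag at comparable expression, so that burden is shared and would not explain a difference between them. To hide the cleavage effect, the tag would have to keep the protein out of subunits or largely disable them already. That is unlikely for a small terminal tag, and a disabling effect would show against the parental profile.

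Compare the free 60S and polysome areas, each as a fraction of the total ribosomal signal, within each of the three repeats. Expect the first to rise and the second to fall in the mutant.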